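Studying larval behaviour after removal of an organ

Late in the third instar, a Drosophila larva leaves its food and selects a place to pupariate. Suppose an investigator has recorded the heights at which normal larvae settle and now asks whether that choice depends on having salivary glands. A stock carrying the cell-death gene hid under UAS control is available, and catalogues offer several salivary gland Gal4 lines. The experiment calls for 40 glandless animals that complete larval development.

A driver that labels the salivary glands need not be confined to them. Many GawB enhancer traps express there, possibly because the vector contains a cryptic gland enhancer, while also expressing elsewhere. With hid, the nominally specific drivers AB1, C147, T155 and 34B leave no surviving larvae. Damage to vital tissues is the inferred cause, since glandless larvae can pupariate on soft food.

The remedy is to use GawB-derived hsp70-Gal4 with no heat shock. Its constitutive activity is detectable only in the glands and spans all three instars.

1. Verify the construct, because other heat-shock drivers may differ. A third-chromosome insertion is suitable.
2. Cross the line to UAS-nuclear-GFP and inspect every instar at the rearing temperature. Only the glands should fluoresce.
3. Cross the line to flies carrying both UAS-hid and the reporter.
4. Maintain 25°C from egg laying onward. The behavioural arena must also remain below 30°C, since heat stress can activate the driver in all tissues. Gal80ts shifts to 30°C or above are therefore ruled out.
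5. Supply all groups with freshly mixed paste of approximately equal parts dry yeast and water, and prevent it from drying. Saliva is thought to lubricate food.
6. Establish that living hid larvae lack visible glands while reporter-only larvae show them clearly. Green nuclei in other organs signal unwanted induction.
7. Estimate the proportion p of hatchlings that pupariate in a small preliminary cross. Begin the main experiment with at least 40/p hatchlings, taking p at its lower confidence limit.

Support for this procedure is qualitative. Survival, developmental delay and the time of gland loss must be determined locally. Survival also cannot exclude damage to dispensable cells, which deserves consideration when the outcome is a behaviour.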